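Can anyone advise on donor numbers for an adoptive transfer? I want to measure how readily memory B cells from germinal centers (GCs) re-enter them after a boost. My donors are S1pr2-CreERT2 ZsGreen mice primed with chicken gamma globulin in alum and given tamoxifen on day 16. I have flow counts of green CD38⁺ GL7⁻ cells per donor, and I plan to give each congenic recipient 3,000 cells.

The natural move is to divide 3,000 by your green yield, but about half those cells may never have visited a GC. Activated B cells heading straight to memory still get labeled on day 16, so your recall readout would blend both lineages. A switched-only sort forfeits over half your intended cells, and bait can preferentially capture the others.

Use donors with a division reporter, adding Vav-tTA and Col1a1-tetO-H2B-mCherry to your line. Inject 2 mg doxycycline intraperitoneally on day 13 and continue for six days at 1 g/L in 5% sucrose water. Keep your tamoxifen date and sort on days 19–26. Transfer green memory cells that have diluted mCherry, setting the cutoff between each donor's GC and follicular cells. These are predominantly GC-derived.

Donors per recipient then equals 3,000 divided by the mCherry-low memory cells recovered per donor. Provisionally budget twice as many mice.

Reports from different groups disagree, so run a pilot to measure that yield and confirm that low cells exceed high cells in mutations, CD80, and PD-L2.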